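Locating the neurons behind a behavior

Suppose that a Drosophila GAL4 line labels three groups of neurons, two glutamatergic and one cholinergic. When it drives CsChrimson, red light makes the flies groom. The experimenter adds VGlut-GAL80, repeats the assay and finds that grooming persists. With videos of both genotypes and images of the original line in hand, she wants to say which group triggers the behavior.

The usual reasoning subtracts both glutamatergic groups and credits the cholinergic one, but GAL80 can fail in an entire group that expresses its namesake gene. Keep all three groups as candidates. Counterstain nervous systems from the exact genotype tested, identify every soma carrying tagged CsChrimson, and drop a group only when you see that it lacks the tag. If unwanted cells remain, account for their known arbors before assigning any fibers to the target. Then repeat the anatomy and the assay with an independent, narrower driver whose expression you have also checked.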